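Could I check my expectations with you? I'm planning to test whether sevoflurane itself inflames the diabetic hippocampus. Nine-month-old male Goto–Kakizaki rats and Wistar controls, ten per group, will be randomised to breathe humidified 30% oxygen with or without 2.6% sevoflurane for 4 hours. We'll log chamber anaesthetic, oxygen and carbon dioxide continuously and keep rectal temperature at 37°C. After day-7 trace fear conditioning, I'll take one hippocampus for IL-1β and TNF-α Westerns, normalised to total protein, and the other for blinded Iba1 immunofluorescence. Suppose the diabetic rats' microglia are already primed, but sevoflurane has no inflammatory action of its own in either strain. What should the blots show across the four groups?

I first wonder whether four hours of anaesthesia could inflame the hippocampus indirectly, because chamber readings don't reveal arterial gases or blood pressure. At 2.6%, roughly one MAC or slightly more, I'd expect some carbon dioxide retention and a moderate fall in pressure. To raise cytokines a week later, though, these would probably have to cause real hypoxic or ischaemic injury. Diabetic vessels leave less margin, but with 30% oxygen, maintained temperature and no surgery or blood loss, that seems unlikely. Oximetry, pressure and blood gases in a few companion rats would document it.

Then I consider the footshocks, since primed microglia can overreact to stress. If tissue is collected soon after conditioning, that could raise cytokines in the diabetic rats. Both diabetic groups receive the same shocks, however, so it would widen the strain difference without creating a sevoflurane effect.

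I'd expect IL-1β and TNF-α to be low and similar in the two Wistar groups, and similar in the two Goto–Kakizaki groups. The diabetic pair will probably sit somewhat higher, although priming alone need not raise resting cytokines much. There should be no sevoflurane effect and no strain-by-sevoflurane interaction, and Iba1 should broadly agree.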